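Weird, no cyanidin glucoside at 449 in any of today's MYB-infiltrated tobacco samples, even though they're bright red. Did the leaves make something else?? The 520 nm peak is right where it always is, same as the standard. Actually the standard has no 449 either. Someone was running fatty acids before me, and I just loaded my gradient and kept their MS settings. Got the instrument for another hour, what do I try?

The MS is probably still in negative mode from the fatty acids, and cyanidin glucoside gives 449 in positive mode. With the standard missing too and the 520 nm peak unchanged, there's no reason to suspect the leaves.

Load your usual MS method, or switch to positive ESI with a full scan of m/z 100 to 1000, a capillary voltage around 3 to 3.5 kV and low collision energy. Inject only the standard and extract 449.1 with a generous window. While it runs, look for 447 and 465 in today's files, as these are the usual negative ions.

If 449 is still missing, let the spectrum guide you:

- If you see a strong 287, the sugar is falling off in the source, so lower the cone or fragmentor voltage.
- If you see only selected masses, remove any leftover SIM or MRM settings.
- If the trace is nearly empty, check that the divert valve isn't sending your peak to waste, the UV outlet is connected to the source, and you have spray.

Once the standard works, run one red sample and a control. Extract 595.2 as well, since tobacco usually makes mostly cyanidin rutinoside, which can elute close to the glucoside. If time runs out, today's 520 nm data are still usable for quantification, and the acidified extracts will keep dark at minus 20.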